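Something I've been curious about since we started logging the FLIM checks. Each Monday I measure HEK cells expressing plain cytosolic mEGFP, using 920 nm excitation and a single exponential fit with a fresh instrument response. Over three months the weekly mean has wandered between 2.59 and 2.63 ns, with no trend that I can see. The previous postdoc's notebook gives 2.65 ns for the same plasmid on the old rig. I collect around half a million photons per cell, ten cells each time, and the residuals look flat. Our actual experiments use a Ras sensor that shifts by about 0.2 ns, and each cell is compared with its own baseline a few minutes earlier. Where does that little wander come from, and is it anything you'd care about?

I wouldn't worry about it. A range of ±0.02 ns is under 1%, which is good stability over three months, and comparing each cell with its own baseline essentially cancels weekly offsets from your 0.2 ns response.

Photon noise is only around 0.004 to 0.01 ns per cell, and less in the mean, so the wander probably comes from these:

1. Small differences in the measured instrument response or its timing shift all of that day's fits together.
2. Sample temperature varies, and GFP's lifetime shortens slightly with warming.
3. The cells vary a little, since the lifetime depends on local refractive index and autofluorescence contributes some photons.

The old 2.65 ns is also ordinary agreement for a different rig and fit settings.

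Carry on logging as you are. I'd only investigate a sustained trend, newly structured residuals or a repeatable reading outside roughly 2.56 to 2.66 ns.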